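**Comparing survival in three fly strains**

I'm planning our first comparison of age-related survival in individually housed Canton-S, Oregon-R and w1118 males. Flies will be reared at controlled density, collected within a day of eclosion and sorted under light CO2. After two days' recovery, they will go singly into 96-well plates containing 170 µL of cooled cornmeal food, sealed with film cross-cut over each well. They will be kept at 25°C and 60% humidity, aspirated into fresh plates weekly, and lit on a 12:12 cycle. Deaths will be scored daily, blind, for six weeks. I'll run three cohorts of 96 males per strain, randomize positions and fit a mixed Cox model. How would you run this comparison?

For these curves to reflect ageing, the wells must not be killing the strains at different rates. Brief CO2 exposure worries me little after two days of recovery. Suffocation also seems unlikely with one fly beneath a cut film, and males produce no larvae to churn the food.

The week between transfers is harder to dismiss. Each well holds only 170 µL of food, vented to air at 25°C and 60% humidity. That might dry it, yet the vent is only a slit, and moist food under film could just as well keep the chamber damp. What am I assuming by leaving a fly there for seven days? I am assuming that whatever changes in the well is harmless, or at least equally harmful to each strain. Nothing in the design tests this, and an unequal hazard would repeat convincingly in every cohort.

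Which way the wells fail cannot be worked out from the plan. It has been found experimentally that they tend to get too wet, so drying is the lesser worry. Water condenses into merging droplets, and flies die early, apparently by accident. Wild-type males can fare badly on weekly changes that a white-eyed strain tolerates, and they survive better when plates are replaced sooner. Larger wells give no such benefit. The evidence is limited to a few strains and does not prove that droplets are the cause, but I could easily mistake tolerance of wet wells for slower ageing.

I would keep the 96-well format and replace plates every two to three days for all strains. I would also note droplets and wet or stuck bodies each day, treating deaths that climb before a transfer and drop after it as a sign that housing still affects the curves.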